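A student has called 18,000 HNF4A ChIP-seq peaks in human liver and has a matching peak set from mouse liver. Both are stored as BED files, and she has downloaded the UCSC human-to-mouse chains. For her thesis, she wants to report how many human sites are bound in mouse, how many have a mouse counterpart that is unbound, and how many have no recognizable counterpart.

**1. Can permissive liftOver alone define the last group?**

No, it inflates that group. Each alignment pipeline anchors and filters matches in its own way and misses sequence that others find. Lowering the threshold cannot recover a region absent from the chains.

**2. What should she do?**

She should run liftOver with minMatch=0.1, then query the same peaks against an independently built multispecies alignment, such as Ensembl's mammalian EPO, on matching assemblies. There, one base aligned to a mouse base suffices. A peak is non-alignable only if both sources fail. The others are conserved if their mapped region overlaps a mouse peak, and otherwise alignable but unbound.

**3. If both sources place equally many peaks, was the second redundant?**

Not necessarily, because equal totals can contain different peaks. The second source may rescue around half of liftOver's failures. Evidence for that size is thin, so she should count the peaks placed by both, each alone, and neither, and check flanking gene order for some rescues.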